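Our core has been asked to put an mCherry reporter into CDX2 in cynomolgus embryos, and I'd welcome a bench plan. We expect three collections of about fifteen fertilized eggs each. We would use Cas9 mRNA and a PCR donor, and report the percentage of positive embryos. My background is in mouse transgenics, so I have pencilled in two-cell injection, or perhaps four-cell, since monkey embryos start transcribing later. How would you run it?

Cynomolgus embryos give the highest share of CDX2 reporter positives when they are injected as zygotes. The share is much lower after two-cell injection and lowest after four-cell injection, even when no blastomere is missed. The two-cell advantage you know from mice does not carry over, and waiting for a stage nearer genome activation does not bring it back. Moving the injection forward is the first change to make.

The second is to add a transient POLQ knockdown. POLQ supports microhomology-mediated end joining, which uses resected DNA ends just as homology-directed repair does. CasRx degrades the POLQ transcript without editing the gene, and you can expect it to raise your positive rate by roughly 25 percentage points.

Run each collection as follows.

1. Make the linear donor by PCR, with homology arms of roughly 800 bp, and purify the product.
2. Assemble 10 µl of injection mix under RNase-free conditions. The final concentrations are 100 ng/µl each for Cas9 mRNA, CasRx mRNA and donor, and 50 ng/µl each for the CDX2 sgRNA and the four POLQ guides.
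3. Examine the eggs six hours after sperm injection. Inject 1–3 pl into those showing two pronuclei.
4. Keep the embryos in HECM-9 at 37 °C and 5% CO2. Supplement with 5% FBS from eight cells onward.
5. Read the blastocysts by fluorescence or genotyping, and report positives per injected embryo so that losses count.

There is no need to spend one of your three collections comparing stages, because the ranking holds for your species, locus and reagents. Ask the embryologists to do sperm injection in the morning, and inject all three collections as zygotes that same afternoon, with CasRx and the POLQ guides in the needle.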